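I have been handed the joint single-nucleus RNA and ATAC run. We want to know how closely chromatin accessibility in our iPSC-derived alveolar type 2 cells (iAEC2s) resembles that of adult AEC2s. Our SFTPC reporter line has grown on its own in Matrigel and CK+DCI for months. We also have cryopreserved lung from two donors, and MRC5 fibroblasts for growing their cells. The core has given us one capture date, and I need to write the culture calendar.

My first thought is to put everything on MRC5 for three weeks. But although the primary cells need that support in CK+DCI, within a week it lowers SFTPC and NKX2-1 in iAEC2s and turns some into KRT17-positive, KRT5-negative transitional cells. Reading nuclei will not rescue cells that changed in the dish. Equal time is also a problem, since iAEC2s fill out about three times sooner and gain KRT8 and KRT17 if left. I will keep them feeder-free and align medium, confluence and harvest date.

On day −21, I will seed 5,000 sorted primary AEC2s with 50,000 MRC5 per 24-well insert, in 100 µL of 1:1 Matrigel and medium. I won't passage them, as that costs SFTPC and colony formation.

On day −7, I will plate dissociated iAEC2s alone in droplets at 400 cells/µL, plus 10,000 per insert in 100 µL of the same mixture as a format control. Everything gets CK+DCI every other day, with 500 µL under inserts.

On day 0, I will also isolate uncultured AEC2s from both donors' tissue, because culture dampens maturation and immune genes. Before extracting nuclei, I will sort live cells, taking EPCAM-positive cells from cocultures. I will check that the iAEC2s are above roughly 95% reporter-positive, but gating on the reporter would hide drift.

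Before interpreting peaks, I will search the RNA for SFTPC-low clusters rich in KRT17, KRT8 and CLDN4, calculate Pearson correlations over about 3,000 variable genes, and score maturation within cell cycle phases, since it drops with proliferation. My report must say that feeders and culture length remain confounded with origin.

The evidence for the feeder effect is narrow and these dates are working values. I will pilot our growth rates first, and measure SFTPC and KRT17 after a week with and without MRC5.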